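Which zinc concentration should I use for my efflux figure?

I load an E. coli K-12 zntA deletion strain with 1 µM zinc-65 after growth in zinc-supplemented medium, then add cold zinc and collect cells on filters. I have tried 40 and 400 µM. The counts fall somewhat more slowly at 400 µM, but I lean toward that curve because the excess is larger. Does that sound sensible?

Check what 400 µM does to the cells first. Near a strain's half-inhibitory concentration for growth (IC50), chase zinc can pile up, inhibiting cells or diluting internal tracer, so label leaves more slowly. Measure this mutant's own IC50 and start near a tenth of it, keeping a large excess over tracer. Then measure total cellular zinc by ICP-MS before and after several doses. If zinc soars where label loss slows, report a lower dose, and do not claim that total export fell. The evidence for this effect is limited, so let those measurements decide.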